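Protein chemists use hydrogen peroxide to link pairs of sulfur atoms within a folded protein. Exposed pairs join readily, but buried ones can remain separate for days, probably because the fold excludes the peroxide. Adding a copper catalyst achieves what waiting does not.

Spectroscopists amplify magnetic resonance signals from fungal walls with a dissolved chemical. Soaking the fungus can yield no gain, whereas grinding it in the same liquid works, probably by bringing the chemical close to the tightly packed wall polymers. In each case, a target can be surrounded by a reagent and scarcely meet it.

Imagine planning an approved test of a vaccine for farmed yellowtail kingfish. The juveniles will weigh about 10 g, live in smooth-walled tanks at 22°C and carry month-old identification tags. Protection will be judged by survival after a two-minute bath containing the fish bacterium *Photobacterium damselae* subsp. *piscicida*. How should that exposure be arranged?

Once again, something in a liquid must reach the interior of an intact object, and exclusion would pass for resistance. Skin and mucus probably obstruct the bacterium as the fold obstructs peroxide. Most unvaccinated fish would survive, leaving the vaccine little to prevent.

Indeed, brief baths kill undamaged kingfish only sporadically, even at ten million culturable bacteria per milliliter, so adjusting concentration offers little hope. On the limited evidence available, a tiny wound makes mortality follow dose, though it bypasses any protection in the skin.

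With ethical permission, anesthetize every fish, make a 1–2 mm tail cut without knowing its group, and immerse it promptly. Use a pilot to find the concentration giving 60–80% control mortality. Since the infection seldom passes to uninjured neighbors, house the marked groups together, checking for spread with cut, unexposed fish in both shared and separate water.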